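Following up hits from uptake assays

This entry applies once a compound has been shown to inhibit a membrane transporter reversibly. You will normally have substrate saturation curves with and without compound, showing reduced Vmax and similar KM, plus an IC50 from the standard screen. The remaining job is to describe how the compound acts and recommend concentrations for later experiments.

1. Log the compound provisionally as "apparently noncompetitive." Imprecise KM estimates can mask a decrease, and IC50 may be around threefold lower when abundant substrate builds up an inward-facing state that the compound prefers.

2. Collect whole dose-response curves together at one twentieth of KM, at KM and at five times KM. This step matters most, because it tests substrate dependence directly. Keep uptake linear and preincubation consistent, since either can distort the comparison.

3. Report R = IC50(low)/IC50(high) with its confidence interval, because R separates the mechanisms. The benchmarks are approximately 0.2 (competitive), 1 (pure noncompetitive) and 20 (uncompetitive). Intervening values suggest mixed binding.

4. Choose later concentrations by fitting 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). This weights the resting (Kic) and saturated (Kiu) constants for your substrate level.

5. Repeat the comparison whenever the transporter or ion gradients change. The expected shift rests on limited serotonin transporter evidence, and a different rate-limiting step may remove it.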